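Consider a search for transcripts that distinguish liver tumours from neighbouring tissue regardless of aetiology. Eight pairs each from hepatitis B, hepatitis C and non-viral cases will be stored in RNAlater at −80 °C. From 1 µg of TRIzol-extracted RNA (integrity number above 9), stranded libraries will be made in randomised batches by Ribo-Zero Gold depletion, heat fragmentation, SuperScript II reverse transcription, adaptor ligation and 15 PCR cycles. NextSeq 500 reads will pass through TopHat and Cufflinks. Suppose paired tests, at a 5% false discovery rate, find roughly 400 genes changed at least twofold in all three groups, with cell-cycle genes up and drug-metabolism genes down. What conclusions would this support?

The obvious reading is that liver tumours share an expression programme across all three aetiologies, with more proliferation and less of the metabolic work of mature hepatocytes. Pairing removes much of the variation between patients, and the same changes appear in three separate sets of them.

Could the workflow have manufactured this? Depletion, fragmentation, reverse transcription and PCR all favour some transcripts over others, and quantification is imperfect for similar genes such as the cytochromes P450. These biases, however, depend mainly on a transcript's sequence and length, which are essentially the same in both tissues. A transcript recovered at half efficiency in both members of a pair keeps its fold change. To create hundreds of false twofold differences, the bias would have to follow tumour status consistently across 24 pairs. That could happen if the tumours were more degraded or were processed separately, but here all the RNA is highly intact, inputs and cycle numbers are equal, and batches are randomised. The remaining technical variation mostly adds noise, making real differences slightly harder to detect.

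The straightforward reading therefore holds. Roughly 400 genes distinguish tumour from neighbouring liver in hepatitis B, hepatitis C and non-viral cases alike, and they support a shared signature of increased cell-cycle activity and reduced drug-metabolising function.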